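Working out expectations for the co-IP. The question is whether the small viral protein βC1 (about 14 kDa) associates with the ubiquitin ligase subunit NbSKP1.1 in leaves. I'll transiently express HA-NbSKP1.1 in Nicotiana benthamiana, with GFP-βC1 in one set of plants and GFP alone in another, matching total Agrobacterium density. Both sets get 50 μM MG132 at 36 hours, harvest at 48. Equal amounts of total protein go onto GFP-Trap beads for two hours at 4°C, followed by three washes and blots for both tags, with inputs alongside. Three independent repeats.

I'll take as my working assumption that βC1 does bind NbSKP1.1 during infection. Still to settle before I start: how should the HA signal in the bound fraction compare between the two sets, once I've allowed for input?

GFP-Trap beads carry a nanobody that binds GFP tightly, so they will capture both free GFP and GFP-βC1. HA-NbSKP1.1 has no specific affinity for the beads. It reaches the bound fraction either by associating with the captured protein or by sticking nonspecifically, and three washes should remove most of the latter. The GFP-only plants measure whatever sticking remains.

My assumption concerns infection, whereas these leaves contain no virus. That would matter if binding needed another viral component, but βC1 is active in plants when expressed alone, and the host proteins are all present in their usual species. I have no particular reason to expect the association to disappear. Strong expression of both partners favours complex formation, and MG132 should help preserve βC1, which the proteasome can degrade. Both sets receive the inhibitor, and any difference in HA-NbSKP1.1 accumulation will show in the inputs.

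Free GFP will probably accumulate better than the fusion, putting more bait on the control beads. That would, if anything, raise the control background, so it would not create a false enrichment with βC1. The GFP blot should show bands at about 27 kDa for the control and 41 kDa for the fusion.

For each repeat I'll divide bound HA by input HA, using unsaturated exposures, and compare the two sets on the same blot. I expect that ratio to be clearly higher with GFP-βC1 in all three repeats, with a distinct HA-NbSKP1.1 band in its bound fraction and little or none with GFP alone. The size of the enrichment can't be predicted, and recovering only a small share of the input would be normal. That pattern would show that the two proteins associate in leaf extracts.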